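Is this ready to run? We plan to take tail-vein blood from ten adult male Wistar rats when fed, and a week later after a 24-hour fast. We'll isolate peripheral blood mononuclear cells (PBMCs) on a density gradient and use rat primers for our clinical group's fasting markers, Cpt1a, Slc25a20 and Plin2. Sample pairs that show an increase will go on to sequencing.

One step lets markers established in one species decide which samples to keep from another. Redesigning an assay ensures that you detect the corresponding gene, but says nothing about whether that gene reacts in the same way. If it doesn't, the filter removes valid samples and may keep unrepresentative ones.

Your filter is the human PPARα response, which can fail in mice. After a 24-hour fast, their PBMCs may show no clear increase in Cpt1a or Slc25a20, and a decrease in Plin2. The cause is unknown and results across labs are mixed, so for rats this is only a suspicion. Should they behave similarly, you would withhold most of your successful fasts from sequencing.

Check before adopting that rule. In mice, the better confirmation is repression of the SREBP-1 pathway, with Srebf1, Insig1 and Scd1 all going down. Run those three beside your current three in a few rats. Draw blood two hours after lights-on on both occasions, and make sure that fed expression is comfortably detectable. Establish the fast separately through lower glucose and insulin and higher β-hydroxybutyrate. If the SREBP-1 genes fall across the group and the PPARα targets fail to rise, use the fall as your confirmation and send the samples on.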